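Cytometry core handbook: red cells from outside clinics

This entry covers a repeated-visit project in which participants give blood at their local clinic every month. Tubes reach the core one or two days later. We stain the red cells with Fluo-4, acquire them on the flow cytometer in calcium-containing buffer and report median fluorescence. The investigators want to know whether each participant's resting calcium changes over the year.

1. Request full citrate-phosphate-dextrose-adenine (CPDA) tubes. Fuel and sound membranes apparently matter more than normal plasma calcium, and chelation hardly alters fresh readings.
2. Require prompt cooling and transport at 4°C, without freezing. Cold or CPDA preserves the baseline for roughly 72 hours, so CPDA offers cover if cooling fails.
3. Decline heparin or EDTA shipped warm. Those cells run down and admit calcium, so slow deliveries could mimic biological change.
4. Compare fresh and stored aliquots on our cytometer first. This guidance comes from microscopy, is untested in flow and has had mixed results elsewhere.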